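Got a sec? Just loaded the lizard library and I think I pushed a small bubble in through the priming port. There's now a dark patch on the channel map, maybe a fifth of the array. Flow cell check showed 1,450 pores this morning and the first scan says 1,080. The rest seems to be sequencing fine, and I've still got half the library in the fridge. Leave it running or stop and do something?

Leave it running. The dark patch does sound like a bubble, and pores that have touched air are generally gone for good, so stopping or flushing won't bring them back. You still have about three quarters of this morning's count, and some drop after loading is normal anyway. Expect roughly a fifth less data than you'd otherwise have had. Don't try to suck the bubble out now, as moving it across the array can kill more pores.

Over the next hour or two, check the patch and the pore activity plot:

- If the patch is stable and most live pores are sequencing, carry on and keep the spare library in the fridge.
- If blocked pores build up and output tails off, often around 20 to 24 hours, pause, do a nuclease wash and load the other half.
- If the patch spreads or only a few hundred pores remain after washing, save the library for a fresh flow cell.

Compare tomorrow's yield with the coverage you need, since you may not have to reload at all. Before any wash or priming, set a P1000 to 200 µl, put the tip in the priming port and dial up to 220 or 230 µl until a little buffer enters. Then load slowly, leaving the last few microlitres in the tip.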